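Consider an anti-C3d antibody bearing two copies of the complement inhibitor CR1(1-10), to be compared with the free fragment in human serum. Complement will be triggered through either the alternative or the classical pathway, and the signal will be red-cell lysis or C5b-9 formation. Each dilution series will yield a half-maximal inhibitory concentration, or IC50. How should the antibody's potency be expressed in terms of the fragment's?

Suppose the signal in one assay falls by half at monomer concentration M. A fusion at concentration F, in moles of intact protein, supplies 2F of inhibitory units. If those are fully active and independent, half inhibition occurs when 2F = M, so M/F = 2.

Now let each attached unit be e times as effective as a free one. Then 2eF = M, and the gain is M/F = 2e. Nothing requires e to match between pathways.

For flexibly linked fusions of antibody 3d8b in human serum, the alternative-pathway gain is roughly 6 to 12, making e about 3 to 6. The classical pathway is potently inhibited but shows no such large gain. The likely reason is that both tethered units bind together to C3b, on which alternative-pathway convertases are built, although the scaffold or C3d binding could contribute.

Domain counting therefore cannot supply M/F. Titrate both proteins together under the same serum conditions within each assay, calculate M/F for each pathway, and compare. Start by trying a separate potency expectation for each pathway, equal to its measured M/F.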